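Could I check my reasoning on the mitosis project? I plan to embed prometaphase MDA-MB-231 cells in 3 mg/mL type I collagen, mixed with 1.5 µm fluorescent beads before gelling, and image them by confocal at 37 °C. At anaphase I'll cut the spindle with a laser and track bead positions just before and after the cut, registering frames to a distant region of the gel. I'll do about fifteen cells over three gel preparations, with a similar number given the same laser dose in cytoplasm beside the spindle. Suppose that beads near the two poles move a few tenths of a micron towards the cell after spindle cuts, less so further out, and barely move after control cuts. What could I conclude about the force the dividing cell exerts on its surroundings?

The direction of movement is the useful clue. If the spindle helps hold the poles out against the collagen, cutting it should let the compressed gel spring back towards the cell, most strongly near the poles, just as you describe.

I'd first ask whether laser injury could mimic that by making the cell shrink or contract. It would have to move beads a few tenths of a micron after spindle cuts while doing almost nothing after the same dose beside the spindle, which is unlikely. Drift is also a poor explanation, since it wouldn't move beads inward at both poles and fade with distance. Collagen's stress relaxation and plasticity matter more, because some deformation won't recover. That could make recoil substantially underestimate the earlier deformation, but wouldn't reverse its direction.

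You could therefore conclude that the anaphase cell pushes outward on the collagen along its division axis, and that at least part of this push depends on an intact spindle, consistent with the spindle bearing a compressive load. The result wouldn't show that the spindle supplies all the force, since furrow contraction can also drive the poles outward. Report the recoil as displacement, because converting it to force requires the gel's local mechanical properties.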